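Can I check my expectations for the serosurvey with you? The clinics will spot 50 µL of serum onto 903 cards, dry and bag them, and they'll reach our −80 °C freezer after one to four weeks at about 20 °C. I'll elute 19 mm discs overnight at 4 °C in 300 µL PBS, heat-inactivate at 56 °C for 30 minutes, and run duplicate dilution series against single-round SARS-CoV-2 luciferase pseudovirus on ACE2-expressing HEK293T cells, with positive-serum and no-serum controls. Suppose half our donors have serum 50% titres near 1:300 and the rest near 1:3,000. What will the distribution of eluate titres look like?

If the survey gave wrong titres despite good controls, I'd look at the card, because neither liquid positive serum nor no-serum wells pass through it.

The first suspect is antibody that degrades or becomes hard to elute during storage. IgG is robust in dried serum, however, and one to four weeks at 20 °C is mild treatment if the cards stay dry. Losses would need to approach tenfold in some cards, while sparing others, to merge your groups. I'd expect a few tens of percent at most, which is less than one twofold dilution step. Bagging with desiccant protects against the main threat, humidity.

The second is volume accounting. A 19 mm disc should capture all or most of a 50 µL spot, so elution in 300 µL dilutes the serum about sixfold. The paper will retain perhaps a third of the liquid, but after overnight equilibration that mainly costs volume, with little effect on concentration. Heating the diluted eluate to 56 °C should leave IgG largely intact.

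The third is something from the paper lowering luciferase and mimicking neutralisation. But 903 is untreated cellulose, without the lysis chemicals of some nucleic acid cards, so interference persisting at a fiftyfold dilution seems unlikely. A blank disc and your positive serum dried on a card would cheaply check both background and recovery.

I therefore expect two distinct peaks of similar size on a log scale, still about tenfold apart. Expressed as eluate dilutions, they should lie near 1:50 and 1:500 with complete recovery, and more realistically around 1:35–1:50 and 1:350–1:500. Multiplying by six should return values near or slightly below the serum titres. Start the series at about 1:10, counting the virus addition, so that the lower group's curves are well bracketed.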